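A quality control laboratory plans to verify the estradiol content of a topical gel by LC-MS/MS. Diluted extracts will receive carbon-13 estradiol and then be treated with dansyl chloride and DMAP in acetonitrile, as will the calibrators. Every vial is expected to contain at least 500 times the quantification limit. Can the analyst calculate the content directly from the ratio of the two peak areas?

Write the estradiol area as A = fkn, where n is the amount, k is the response with carbonate, and f is the fraction retained with DMAP. For dansylation, f is about two thirds, which matters near the quantification limit and there favors quinuclidine. Assuming the co-derivatized isotope behaves identically, its area is A* = fkn*. Dividing gives n = n*(A/A*), so f cancels. These vials remain hundreds of times above the limit even after the loss. The analyst should keep DMAP and report content from the calibrated ratio as planned.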